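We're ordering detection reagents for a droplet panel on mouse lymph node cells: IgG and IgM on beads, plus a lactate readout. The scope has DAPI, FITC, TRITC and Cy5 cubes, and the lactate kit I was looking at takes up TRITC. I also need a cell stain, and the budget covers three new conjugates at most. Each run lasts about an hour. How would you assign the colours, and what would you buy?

I'd keep lactate in TRITC and put the cell stain in Cy5. Mouse B cells together with an enzymatic lactate mix can destroy Alexa 647 fluorescence, making it a risky antibody label, and a cell stain only needs to mark occupancy in the first frame.

I'd buy:

1. Alexa 488 anti-mouse IgG, Fc-specific and cross-adsorbed, for FITC.
2. BV421 anti-mouse IgM for DAPI, provided your cube excites near 405 nm.
3. CellTrace Far Red, used at about 1 µM and washed out.

Start with 25 to 75 nM detection antibody, titrating against standards. Before using cells, run both isotypes in the complete mix for an hour, with and without 1 mM lactate, checking fading and bleed-through. These dyes may be unaffected, but standards can't establish that, so also run your most activated cells with and without the mix and compare whole-droplet intensity over the hour.

If your kit generates NADH, it may raise the DAPI background. In that case, use CellTrace Violet and a far-red anti-IgM other than Alexa 647, tested the same way.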